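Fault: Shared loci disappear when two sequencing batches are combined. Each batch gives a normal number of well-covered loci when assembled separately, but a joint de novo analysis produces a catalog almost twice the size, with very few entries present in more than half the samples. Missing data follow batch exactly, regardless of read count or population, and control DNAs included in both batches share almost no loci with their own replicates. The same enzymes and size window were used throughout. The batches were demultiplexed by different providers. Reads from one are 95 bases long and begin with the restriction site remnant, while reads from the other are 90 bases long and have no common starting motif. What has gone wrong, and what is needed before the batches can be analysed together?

The second provider has almost certainly clipped the five-base restriction remnant along with the barcode. Reads from the same locus therefore start five bases apart, and the assembler treats them as different loci. That explains both the doubled catalog and the controls failing to match themselves.

To confirm it, take abundant tags from one control and compare bases 6 to 95 of the longer reads with the 90-base reads from its replicate. Most should match exactly.

Both batches then need the same start and length:

- The quickest fix is to remove the first five bases from the 95-base reads, for example with cutadapt -u 5. Shortening them from the far end would leave the offset in place.
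- Alternatively, obtain the raw reads and demultiplex both batches identically, which is better if the providers also used different quality filters.
- Rebuild the sample loci, catalog and all downstream files. If clipped reads go through process_radtags, disable its restriction site check or they will be discarded.

Try the controls first, which should now share most loci and agree closely in genotype. If they still don't, ask the providers exactly what was trimmed and whether the same fragment end was sequenced. Mapping both batches to a common reference will tolerate offsets, although reads from opposite ends will share SNPs only where they overlap.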